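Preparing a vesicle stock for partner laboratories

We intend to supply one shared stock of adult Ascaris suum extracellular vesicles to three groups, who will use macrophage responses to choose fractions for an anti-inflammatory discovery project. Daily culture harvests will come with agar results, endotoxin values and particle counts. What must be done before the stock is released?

The customary release checks, agar and endotoxin, miss mycoplasma. These bacteria purify with vesicles, so every partner could receive them, with uncertain consequences for choosing fractions.

1. Wash worms at 37 °C in 0.9% saline with ciprofloxacin at 10 µg/mL, penicillin at 200 U/mL, streptomycin at 200 µg/mL and amphotericin B at 1.25 µg/mL. Use fresh solution for four 15-minute and then three one-hour washes.
2. Culture in RPMI-1640 (37 °C, 5% CO2) with those concentrations halved. Ciprofloxacin is needed to exclude mycoplasma, though published mention is slight. Change medium daily and stop after three days, before deterioration begins.
3. Assay each harvest specifically for mycoplasma, because one positive would contaminate the pool. Withhold positives, confirm by PCR, then restart with fresh worms and retest.
4. Measure final endotoxin, since some persists. Require vesicle-only wells, vesicle-depleted fractions and processed worm-free medium, because even negative preparations induce TNF in human immune cells at high doses.
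5. Release only stock made entirely from harvests that passed both plating and mycoplasma testing.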